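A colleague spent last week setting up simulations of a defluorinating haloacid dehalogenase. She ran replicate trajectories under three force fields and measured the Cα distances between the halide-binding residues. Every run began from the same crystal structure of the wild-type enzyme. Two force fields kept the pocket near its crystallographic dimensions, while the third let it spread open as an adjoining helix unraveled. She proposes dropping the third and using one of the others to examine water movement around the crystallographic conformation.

All of these trajectories describe one protein, and the distances are being compared with that protein's own experimental structure. That makes her use of them appropriate.

Pocket measurements become misleading when they are used to decide which of several homologs will defluorinate. Compactness does not reliably separate those enzymes from their dechlorinating relatives, and residues outside the active site, including the C-terminal tail, contribute to specificity. That task is better served by a classifier trained on complete sequences with assay labels, although its validation is still limited.

Here no sequence varies and no activity is being inferred. She needs a model that maintains the conformation she intends to examine, and agreement with the crystal is an ordinary check of that.

She should proceed. She can discard the equilibration period, confirm that the distance distributions agree across replicates, and check that the rest of the fold is intact. She can then use either stable force field, repeating the main water analysis with the other to see whether her conclusions depend on that choice.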